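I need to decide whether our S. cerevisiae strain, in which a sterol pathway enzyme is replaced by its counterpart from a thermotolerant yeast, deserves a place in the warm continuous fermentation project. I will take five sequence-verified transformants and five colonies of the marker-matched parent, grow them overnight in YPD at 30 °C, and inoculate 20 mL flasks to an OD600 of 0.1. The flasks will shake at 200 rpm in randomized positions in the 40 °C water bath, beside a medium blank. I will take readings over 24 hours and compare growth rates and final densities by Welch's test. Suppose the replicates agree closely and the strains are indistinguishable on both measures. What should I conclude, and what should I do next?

Close agreement among five transformants makes it unlikely that a bad clone or bath position is hiding a large benefit. With replicate scatter around 2%, my interval on the growth rate difference would be about 3% either way. That is a useful limit, but only for the generations I actually watched.

Going from OD 0.1 to somewhere between 2 and 6 takes just four to six doublings, and I would fit the rate mostly over the first three. Those cells start with membranes and enzyme made at 30 °C. Inherited sterol still makes up about half the pool after one doubling and a quarter after two, or more if synthesis falters. Heat injury can also take several generations to accumulate. Both strains could therefore look alike during the very window that sets my rate, while final density may mostly reflect the shared glucose supply. A fermenter at a dilution rate of 0.1 per hour goes through about 24 generations a week, long after that inheritance has gone.

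Could YPD be supplying sterol and masking the swap? I doubt it, since it contains little and aerated S. cerevisiae takes up almost none. Evaporation should affect randomized flasks about equally. It remains quite possible that this enzyme simply isn't what limits growth at 40 °C, but I risk discarding a useful strain if I infer that from one short passage.

I will conclude only that the replacement gives no detectable advantage on first exposure to 40 °C. Next I will keep the same ten lines at that temperature by serial transfer into prewarmed YPD, diluting before glucose runs out, for about 30 generations, and compare rates after the first ten. If the transformants grow faster, or persist while the parent declines, the strain earns its place. If they still match, I will leave it out.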